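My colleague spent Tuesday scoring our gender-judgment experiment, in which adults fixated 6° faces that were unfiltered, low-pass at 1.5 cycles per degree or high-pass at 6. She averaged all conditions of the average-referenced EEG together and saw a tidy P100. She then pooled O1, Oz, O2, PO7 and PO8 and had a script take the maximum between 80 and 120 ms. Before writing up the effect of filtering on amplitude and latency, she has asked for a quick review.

These values should be extracted again, mainly because of the electrode pool. With small, central high-pass faces, the deflection in the P100 period can be negative at O1, Oz and O2, probably through overlap with an early negativity evoked by fine detail. Her pool would then mix opposite signs in that condition alone, which should shrink its P100 and distort its latency. The script might simply return a boundary value or a rebound. Removing Oz would leave two affected sites, and the tidy overall average offers no reassurance, since two positive conditions can outweigh a negative one.

I recommend the following revision.

1. Adopt PO7 and PO8 for all three image types.

2. Draw a separate grand average for each type at all five original sites, and map the scalp at about 100 ms. Keep only sites with a positive-going peak in every type, judging by sign and shape and ignoring the size of the effect. Reports of the reversal are inconsistent and the size of the bias is unknown, so these plots must decide.

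3. Replace the narrow window with 60 to 140 ms, going later if any peak needs more room. The high-pass peak may lead or lag, and may be weaker or stronger, as labs differ on both points.

4. For each participant, condition and electrode, record the amplitude and latency of the highest local maximum.

5. Compare the picks with the waveforms, confirming that they precede the N170 at P7 and P8 (130 to 200 ms). Flag missing peaks and examine them for reversed polarity. If picks gather at an edge, rescore everything with a wider window.

6. Test both measures with spatial frequency and hemisphere as within-participant factors.

Her write-up should avoid equating an earlier peak with faster processing, because some overlap may remain at the lateral sites.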